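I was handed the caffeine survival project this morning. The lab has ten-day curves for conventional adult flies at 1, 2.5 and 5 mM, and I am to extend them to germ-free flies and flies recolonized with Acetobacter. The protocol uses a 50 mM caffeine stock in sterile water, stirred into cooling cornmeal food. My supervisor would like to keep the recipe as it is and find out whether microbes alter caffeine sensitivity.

Before copying a recipe into germ-free flies, I should ask whether anything besides the test compound could kill them. That becomes a problem when the compound arrives in DMSO. A level of 2.5% can suit conventional adults yet kill germ-free ones, making it look as though microbes detoxify the compound. A solvent-free control only reveals the loss. With such a recipe, I would start near 0.25%, treat even that as unproven, and check the vehicle in each microbial group, recolonized flies included.

Our stock is made in water, though, and the food is mostly water already. There is no organic solvent to reduce, and a vehicle control is the same thing as untreated food. I can keep the recipe and skip the solvent pilot.

Here is what I will do.

1. I will dissolve the 50 mM stock completely and filter-sterilize it.

2. For each 100 mL of finished food, I will add 0, 2, 5 or 10 mL of stock to 90 mL of sterile base and make up the remainder with sterile water. That gives 0, 1, 2.5 and 5 mM with equal nutrients.

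3. I will run all three microbial groups together on the same food batches, with matched ages and densities. Each gets replicate vials at every dose, including zero.

4. I will house and score the sexes separately, since they may differ in sensitivity.

5. I will plate fly homogenates at the start and end to check sterility and colonization.

6. I will count deaths daily for ten days and transfer every group to fresh food on the same schedule.

7. I will estimate caffeine's effect against each group's own zero dose, allowing for variation between vials, and compare the effects across groups.

If the germ-free flies turn out to be more sensitive, I can read that as a microbial influence on the response to caffeine. I will tell my supervisor that we are going ahead as written.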